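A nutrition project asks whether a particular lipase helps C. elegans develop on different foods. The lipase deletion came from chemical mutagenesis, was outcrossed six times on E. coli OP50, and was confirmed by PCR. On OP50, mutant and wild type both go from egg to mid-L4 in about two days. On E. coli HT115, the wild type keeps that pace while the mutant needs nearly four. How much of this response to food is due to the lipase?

Begin with what contributes to the delay. On diet d, write the mutant's time minus the wild type's as

D(d) = A(d) + B(d),

where A is the deletion's effect in a clean background and B is the further effect of the line's other mutations. The response to food is then

D(HT115) − D(OP50) = [A(HT115) − A(OP50)] + [B(HT115) − B(OP50)].

You want the first bracket, but one line gives only the sum. Neither PCR nor health on OP50 limits B(HT115). The background mutation in the copper importer gene *chca-1* in strain RB2355, for instance, is nearly silent on OP50 yet roughly doubles development time on HT115, with no RNAi involved.

Outcrossing need not eliminate B either. A mutation at recombination fraction r stays with the selected deletion with probability 1 − r per meiosis, hence (1 − r)^n after n. Six rounds leave about 2% if it is unlinked, but 74% at 5 cM. How often stocks carry such mutations is unknown, so measure A separately.

1. Make an independent null by CRISPR in your wild type. Its delay estimates A.
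2. Establish several homozygous outcrossed lines of the original allele.
3. Put bleached eggs of these lines, the original stock, the new null and wild type on OP50 and on pure HT115. Purity is essential, since even 1% OP50 can shrink B and make an affected line look sound.
4. Time development to mid-L4 at 20°C in three replicates of over 50 animals, allowing at least five days.
5. Estimate B for each line by subtracting the new null's time on the same food. Keep lines where it is near zero on both foods. If it stays large in all of them, suspect linkage and use the new null.

Credit the lipase with the response that both alleles share and that a wild-type lipase transgene rescues.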